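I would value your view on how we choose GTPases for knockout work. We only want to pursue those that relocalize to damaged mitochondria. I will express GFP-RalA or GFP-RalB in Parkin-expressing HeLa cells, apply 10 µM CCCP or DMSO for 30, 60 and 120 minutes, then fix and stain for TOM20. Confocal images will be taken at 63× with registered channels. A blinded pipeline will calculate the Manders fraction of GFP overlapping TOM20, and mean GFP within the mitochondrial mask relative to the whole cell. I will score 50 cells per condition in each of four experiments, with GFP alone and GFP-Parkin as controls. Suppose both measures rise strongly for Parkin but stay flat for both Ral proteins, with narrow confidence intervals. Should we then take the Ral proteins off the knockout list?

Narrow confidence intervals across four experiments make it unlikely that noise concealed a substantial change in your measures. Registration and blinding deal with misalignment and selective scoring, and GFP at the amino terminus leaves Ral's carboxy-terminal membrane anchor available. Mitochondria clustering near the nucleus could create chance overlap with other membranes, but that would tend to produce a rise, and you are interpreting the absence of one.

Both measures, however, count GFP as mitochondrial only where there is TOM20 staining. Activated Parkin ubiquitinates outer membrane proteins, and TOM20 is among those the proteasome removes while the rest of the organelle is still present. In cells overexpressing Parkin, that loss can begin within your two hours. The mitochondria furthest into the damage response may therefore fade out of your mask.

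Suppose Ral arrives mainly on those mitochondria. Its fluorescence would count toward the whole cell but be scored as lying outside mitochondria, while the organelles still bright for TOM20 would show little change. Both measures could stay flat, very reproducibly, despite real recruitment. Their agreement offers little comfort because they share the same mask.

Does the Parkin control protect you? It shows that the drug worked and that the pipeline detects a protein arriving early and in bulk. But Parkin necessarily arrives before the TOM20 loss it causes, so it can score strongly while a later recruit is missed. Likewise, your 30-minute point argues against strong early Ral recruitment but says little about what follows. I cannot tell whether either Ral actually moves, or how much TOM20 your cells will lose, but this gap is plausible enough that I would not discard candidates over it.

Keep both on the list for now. A matrix stain such as HSP60 would restore mitochondria that have lost TOM20, but would even a complete mask contain the recruited Ral? Parkin comes from the cytosol and coats the organelle itself. Ral's lipid anchor holds it in membranes, including those of vesicles, so it could arrive on a vesicle that stops beside a mitochondrion. Much of that signal would lie outside either mask. Both measures could again stay flat, and Parkin would not test that arrangement at all.

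I would therefore measure nearness as well as overlap. Add HSP60 to define the mitochondria, and draw intensity profiles across them to see whether Ral peaks sit to one side. Then have the blinded pipeline measure the distance from each Ral punctum to the nearest mitochondrial edge, comparing CCCP with DMSO across your four experiments. Because crowding near the nucleus could shorten those distances by itself, compare them with puncta randomly repositioned within the same region.

If Ral gathers beside damaged mitochondria, it meets your criterion, although that would not establish contact. Drop the two proteins only if proximity is unchanged as well.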